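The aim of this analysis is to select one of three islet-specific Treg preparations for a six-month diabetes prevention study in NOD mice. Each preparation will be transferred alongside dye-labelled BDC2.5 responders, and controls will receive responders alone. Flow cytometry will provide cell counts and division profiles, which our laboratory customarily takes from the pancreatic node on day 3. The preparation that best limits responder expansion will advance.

We will rank preparations on absolute responder counts and dye profiles from pancreatic node, spleen and pancreas together, on consecutive days (provisionally 3, 4 and 5, adjusted by a responder-only pilot). Tregs appear to keep divided cells in the node, so the customary sample could rank the best preparation last.

The candidate with the least dilution and fewest responders across sites, without increased apoptosis, will advance. Accumulation confined to the node will not count against it. Because evidence for retention is indirect and comes from infection, we will check the winner against controls under FTY720 egress blockade.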